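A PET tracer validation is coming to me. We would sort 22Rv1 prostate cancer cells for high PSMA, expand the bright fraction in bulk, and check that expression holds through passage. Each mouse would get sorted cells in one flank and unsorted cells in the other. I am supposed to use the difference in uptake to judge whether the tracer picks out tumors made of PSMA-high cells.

I'm treating the label on the flask as a description of the tumor, and that needs checking. A bulk sort can carry along cells genetically like the parent. With invasion-selected MDA-MB-231, the trait lasts for months, yet those leftovers make nearly all the tumors. I can't assume that carries over to a PSMA sort, but if my enriched cells happen to establish tumors poorly, both flanks could end up alike and I would blame a good tracer.

So I need a marker of ancestry. PSMA staining is useful for interpreting uptake, but expression can change in a mouse. I'll compare sorted and parental cells for ploidy and copy-number differences. Failing those, barcoding clones with known PSMA levels seems worth attempting.

I'll save an aliquot on injection day and measure each population's share. After imaging, I'll repeat that measurement in every tumor, excluding mouse stroma, and set it beside that tumor's uptake and staining. A graft will count as a test of the enriched cells only if I recover them from it.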